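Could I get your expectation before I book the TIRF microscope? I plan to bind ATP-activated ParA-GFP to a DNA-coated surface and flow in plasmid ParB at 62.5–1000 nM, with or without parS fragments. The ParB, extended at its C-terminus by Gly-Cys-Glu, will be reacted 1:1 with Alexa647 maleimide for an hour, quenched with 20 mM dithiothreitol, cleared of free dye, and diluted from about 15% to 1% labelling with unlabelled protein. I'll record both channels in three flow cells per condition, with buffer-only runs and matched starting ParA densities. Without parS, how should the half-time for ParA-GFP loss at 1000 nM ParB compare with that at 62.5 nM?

I'd expect a shorter half-time at 1000 nM, so ParA-GFP should leave the surface faster than it does at 62.5 nM.

ParA holds on to nonspecific DNA as an ATP-bound dimer, and ParB's N-terminal region promotes its ATP hydrolysis and release. The parS site helps by concentrating and organising ParB, but ParB can still act without it, especially at high concentrations. Sixteen times more ParB should therefore mean more frequent productive encounters. I wouldn't predict a sixteenfold change in half-time, though, because ParA also leaves on its own and the stimulation may be cooperative or begin to saturate.

Could the Alexa647 make the ParB misbehave? Let me count. At 1% labelling, you have 10 nM labelled protein in the highest condition and about 0.6 nM in the lowest. You're reading ParA-GFP loss, which is driven by the whole ParB population, and 99% of that carries no dye. Even if the labelled molecules were completely inactive, you'd lose about 1% of the activity at both concentrations. They would have to be enormously hyperactive or inhibitory to overturn the comparison, which is implausible for a dye at the opposite end of the sequence from the activating region. Any effect on parS recognition is irrelevant in these runs.

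I'd book the microscope. Your buffer-only runs will give you the combined baseline for spontaneous release and bleaching, and I'd expect 62.5 nM to sit nearer that curve, with 1000 nM falling clearly faster.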